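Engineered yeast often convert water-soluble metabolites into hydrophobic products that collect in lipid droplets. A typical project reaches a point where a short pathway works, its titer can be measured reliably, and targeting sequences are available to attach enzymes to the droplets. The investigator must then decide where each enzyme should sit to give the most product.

Anchoring the whole pathway promises efficient transfer of intermediates. However, anchored proteins appear to compete for limited surface, and even two helpful fusions together can yield less than half as much as the better one alone. Adding anchors cumulatively also obscures whether a loss comes from crowding or enzyme damage. Begin with one anchored enzyme per strain.

1. Rank the substrates by oil preference. When uncertain, calculate ΔG(transfer) = ΔG(solvation in triacylglycerol) − ΔG(solvation in water), correcting for ionization at cytosolic pH. The most negative ranks first and usually belongs to the last enzyme.

2. Anchor that enzyme alone, testing inward and cytosol-facing orientations. Oriented anchors can be made by removing one arm of a droplet protein's hydrophobic hairpin. Retain the hinge, with its proline and positively charged residues, or the fusion will remain cytosolic. Use a terminus the enzyme tolerates.

3. Try the first enzyme alone, facing the cytosol. Turning an enzyme with soluble substrates inward can stop production. Middle enzymes have lower priority.

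4. Compare these three strains with the parent. If only one anchor is available, test it on each enzyme separately.

5. Verify localization microscopically. Treat gently prepared lysates with proteinase K and blot them. Exposed cargo should disappear, while inward cargo should persist, although protection is only indirect evidence of orientation.

6. Combine only successful fusions, and compare each combination with both the parent and the best single fusion. Blot each protein alone and co-anchored. Reduced abundance suggests competition, particularly if enlarging the droplets with oleic acid recovers some titer.

This guidance rests on few pathways and does not cover water-soluble products. Gains may be only about twofold, and larger ones may depend on enlarged droplets. Laboratories also differ on whether co-anchoring costs anything, so make the final comparison for every new pathway.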